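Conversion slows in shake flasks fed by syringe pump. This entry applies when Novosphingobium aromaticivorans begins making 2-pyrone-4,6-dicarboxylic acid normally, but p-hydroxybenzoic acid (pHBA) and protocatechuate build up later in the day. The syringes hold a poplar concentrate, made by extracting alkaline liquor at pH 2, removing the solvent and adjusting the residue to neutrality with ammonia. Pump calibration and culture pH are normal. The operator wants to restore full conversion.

Most people first slow the pump. Holding pHBA below 20 mM is sensible, but slower delivery still supplies the same total ammonium. This kind of concentrate can contain some four ammonium ions per pHBA, probably because other extracted acids also needed neutralizing. The harm exceeds any benefit from accompanying aromatics.

Assay the syringe contents for both species and calculate the molar ratio of ammonium to pHBA. Multiply by the cumulative pHBA loading and add any ammonium used for pH correction. The total should be under roughly 100 mM, so a ratio near four restricts you to about 20 mM pHBA overall. Dilution is a stopgap.

For a lasting fix, remake the feed. Perform two equal-volume ethyl acetate extractions at pH 5.5, then recover the pHBA with many small washes of plain water, checking recovery. Evaporate the washes to about 75 mM, neutralize with ammonium hydroxide and confirm a ratio near 1. Avoid sodium hydroxide, since sodium is more inhibitory.

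Unidentified organics may share the blame, so verify the repair beside a flask fed pure pHBA.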